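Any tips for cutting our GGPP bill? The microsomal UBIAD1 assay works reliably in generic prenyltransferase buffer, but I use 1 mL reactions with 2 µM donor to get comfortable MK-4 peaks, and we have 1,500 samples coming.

Shrink the reaction and inject more of it. Going to 200 µL at the same concentrations cuts your total from 3 µmol (about 1.5 mg) to 0.3 mg, and saves microsomes too.

1. Redissolve the dried extract in a fifth of your usual volume, using glass inserts, to keep the same peak size. About 30 to 50 µL is a practical minimum.

2. Check the magnesium. Generic buffers often contain 5 to 10 mM, which helps microsomal UBIAD1 use shorter donors but can suppress MK-4 formation from GGPP. Leaving it out may give the same peak with less donor. Some preparations benefit from magnesium, though, so compare your recipe with 0, 0.1 and 1 mM added magnesium at 0.2, 0.5 and 2 µM donor, then check pH 7 against 8.5.

3. Choose the lowest donor concentration that stays linear with time and keeps weak samples several times above the quantification limit. Stay near saturation if you need maximal activities or your samples differ in phosphatase content.

4. Buy one bulk lot with about 30% spare, aliquot it at −80 °C and avoid dilute aqueous stocks, which lose GGPP to plastic.

If sensitivity becomes limiting, try APCI with MRM, or fluorescence after post-column reduction. Before switching, run about 20 representative samples in both formats. Price the bulk order first, though, because miniaturising alone may make further optimisation cost more than it saves.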